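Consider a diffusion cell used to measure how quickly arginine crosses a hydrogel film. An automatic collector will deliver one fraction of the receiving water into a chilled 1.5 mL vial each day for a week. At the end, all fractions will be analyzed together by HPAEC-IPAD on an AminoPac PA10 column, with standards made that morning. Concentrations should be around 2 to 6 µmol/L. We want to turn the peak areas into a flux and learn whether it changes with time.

Collect the fractions in polypropylene, and use it for standards and blanks as well. The reason follows from what makes up the peak.

Arginine is barely retained, and unwashed glass gives a signal in the same early position. The integrated area is therefore

A = k[C + g(t)],

where k is the detector response, C is the true concentration and g(t) is the vial's apparent arginine after holding time t. In 1.5 mL glass vials, g is roughly 0.6 µmol/L when fresh and 2.4 µmol/L after a week at 4 °C.

Fresh standards in the same glass put k × g(0) into the calibration intercept. A fraction read against that line gives

estimated C = C + g(t) − g(0).

Ordinary calibration thus removes only the fresh contribution, leaving nearly 2 µmol/L in a week-old fraction.

Flux is J = CQ/S, where Q is the receiving flow rate and S is the film area. Its error is [g(t) − g(0)]Q/S. The first fractions wait longest and gain most, so a constant flux would appear to fall.

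In polypropylene, the vial term is slightly negative and stable across a refrigerated week. Then g(t) − g(0) is close to zero, and calibration works as intended.

The values of g apply to one supplier's glass on this column and have not been shown to carry over to others, so they are not correction factors. To find yours, inject pure water from glass and polypropylene, fresh and after the longest hold, with a low arginine standard. Glass that gives no peak at that position is usable.

If the peak matters for your weakest fraction and the collector requires glass, soak the vials in detergent for 12 hours, rinse thoroughly with pure water and dry at 80 °C. This removes g(0), while the effect on g(t) remains unknown, so repeat both blanks. Calculate flux only from polypropylene or from glass that passes both.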